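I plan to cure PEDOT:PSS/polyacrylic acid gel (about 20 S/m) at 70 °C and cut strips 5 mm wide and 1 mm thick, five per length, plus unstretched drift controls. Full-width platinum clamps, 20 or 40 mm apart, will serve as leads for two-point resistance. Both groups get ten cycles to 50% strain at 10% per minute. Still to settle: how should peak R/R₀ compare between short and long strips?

Peak R/R₀ should be about the same for both lengths. They undergo the same strain at the same rate, so starting length cancels in the ratio. If volume and conductivity stay constant, the peak will be 1.5², or 2.25. Alignment of the PEDOT network could lower that value, but would do so in both groups.

Two-point measurement includes contact resistance, which could dilute the response more in short strips. However, the gel itself contributes about 200 Ω at 20 mm and 400 Ω at 40 mm, and full-width platinum on wet, conductive gel should add little by comparison. Even a fixed 10 Ω would give peaks of roughly 2.19 and 2.22, a gap probably smaller than the scatter among five strips.

Both groups also have the same cross-section and spend 100 minutes cycling, so drying should affect them similarly, and the unstretched controls will track that drift. I will compare peaks at matching cycle numbers, expecting a twofold difference in raw resistance and nearly overlapping normalized curves.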